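Use 10 mM lidocaine, not 30 mM, to test TRPA1 and TRPV1 by CGRP release

Raising a stimulus to get a stronger signal can shrink the signal and hide a knockout. This happens with lidocaine-evoked release of the neuropeptide CGRP from isolated mouse sciatic nerve. At 10 mM, losing either the TRPA1 or TRPV1 channel removes about nine-tenths of the release, and losing both abolishes it. At 30 mM, wild-type nerves release less while knockouts release more, so even double knockouts resemble wild type. Testing only 30 mM, you would wrongly conclude that the channels play no part in lidocaine-evoked release.

The knockouts respond because 30 mM lidocaine releases CGRP by a route that needs neither channel. Why wild-type release falls is unknown.

Watch for this whenever you test a receptor by applying a concentrated drug and measuring a downstream response such as secretion. Be suspicious if a higher dose lowers the control response, or if tissue lacking the receptor still responds.

For this assay, use 10 mM lidocaine. It separates the genotypes and gives the larger wild-type signal. Dissolve lidocaine hydrochloride at 2.89 mg/mL for the monohydrate, or 2.71 mg/mL for the anhydrous salt, in synthetic interstitial fluid at pH 7.4. One five-minute stimulation per nerve at 32°C, with the preceding baseline subtracted, is a workable protocol. Do not substitute undiluted 1% or 2% clinical solutions, which both exceed 30 mM.

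To check your setup, compare a few wild-type and double-knockout nerves at 10 mM, and recalibrate the concentration unless strong release nearly disappears without the channels. If you lack those mice, try the TRPV1 blocker BCTC (10 μM) plus the TRPA1 blocker HC030031 (50 μM) on wild-type nerves. Blockers are a less certain test: BCTC reduces release from TRPA1-knockout nerves even at 30 mM, while HC030031 does not clearly reduce release from TRPV1-knockout nerves.

The 10 mM assay detects complete loss of a channel. If you are studying a partial defect or a drug treatment, include a known partial inhibition to establish that you can detect one.

The masking depends on the readout. In cultured sensory neurons at 30 mM, patch clamp still detects loss of either channel. Calcium imaging at 30 mM also picks up a channel-independent signal. It distinguishes TRPA1 knockouts and double knockouts from wild type, but misses loss of TRPV1 alone.

With another anaesthetic, tissue or secreted product, do not assume that either concentration is suitable. Compare normal and channel-deficient samples at several concentrations, and choose the one that separates them best. For lidocaine-evoked CGRP release from this nerve, use 10 mM.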